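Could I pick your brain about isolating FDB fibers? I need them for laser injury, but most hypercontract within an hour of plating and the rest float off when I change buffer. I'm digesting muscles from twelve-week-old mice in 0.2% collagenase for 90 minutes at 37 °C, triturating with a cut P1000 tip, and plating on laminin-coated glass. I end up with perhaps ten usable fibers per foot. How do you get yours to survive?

I'd suspect trituration damage first, often from underdigestion. Try two hours in fresh 0.2% type I collagenase, then transfer to enzyme-free DMEM with 10% serum. Give five to ten gentle passes through a wide, fire-polished, serum-rinsed Pasteur pipette. If fibers don't fall away, digest another 15 minutes. If the muscle already collapses easily, try 60 minutes instead. Handle only the tendons.

Settle the fibers by gravity twice to remove collagenase, then plate in a small serum-free drop on 20 to 50 µg/mL laminin. Allow one to two hours before topping up, and exchange only half the buffer at a time, prewarmed. Try Matrigel if they still lift.

Check each step under the microscope: immediate contraction suggests trituration, while later contraction also implicates residual enzyme or pH drift, so use HEPES outside the incubator.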